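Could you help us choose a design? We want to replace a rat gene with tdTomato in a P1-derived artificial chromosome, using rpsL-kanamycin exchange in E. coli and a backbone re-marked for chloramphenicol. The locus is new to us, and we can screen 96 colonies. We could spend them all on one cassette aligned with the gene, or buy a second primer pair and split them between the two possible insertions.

Your first option stakes everything on one arrangement of a part that won't be in the product. Such choices feel free, but the host must carry that arrangement for many generations. If it can't, extra colonies only give you more samples of a design that fails.

This happens in a close relative of your system. In a human transthyretin BAC, the cassette gives no stable intermediate when aligned with the gene, yet works when turned around. The reason is unknown, and your vector and locus differ, so this is only grounds for suspicion. Either direction, or both, might work for you, but a single design risks losing the whole round.

I'd buy the second pair. Keep the same 50-base arms and swap the 24-base segments that bind the cassette. Recombineer the two products side by side, and screen 48 colonies from each across both junctions. Move verified DNA into a fresh streptomycin-resistant host, selecting for backbone and cassette. Take forward whichever orientation retains its digest and streptomycin sensitivity on regrowth, and insert tdTomato in the gene's direction.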